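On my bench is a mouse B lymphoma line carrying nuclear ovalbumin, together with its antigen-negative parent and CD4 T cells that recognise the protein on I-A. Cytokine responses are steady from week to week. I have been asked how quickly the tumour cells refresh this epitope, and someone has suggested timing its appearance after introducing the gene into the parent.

Class II recognition can be erased from living cells, as class I can, so renewal is directly measurable. Introducing the gene could add days of protein accumulation.

I will chill the presenting line on ice for 20 minutes in 0.131 M citric acid and 0.066 M Na2HPO4 at pH 3.1, then neutralise, wash and reculture. Samples fixed over hours and days will give (stripped − parent)/(unstripped − parent).

The support comes from human lymphoblastoid lines, so I must establish that these mouse cells start near zero, stay viable and still present added peptide.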